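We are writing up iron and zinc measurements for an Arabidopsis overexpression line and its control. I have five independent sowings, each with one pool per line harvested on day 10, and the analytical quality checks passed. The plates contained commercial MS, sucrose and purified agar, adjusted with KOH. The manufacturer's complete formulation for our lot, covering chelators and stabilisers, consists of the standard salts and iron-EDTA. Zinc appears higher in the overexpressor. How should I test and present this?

An ordinary paired analysis will do. Bought MS complicates metal comparisons when it contains extra citrate, which can reduce seedling iron and alter zinc in one genotype more than another. Your lot's complete formulation has no citrate, and your additions bring none, so you can proceed with the data you have.

1. Express each blank-corrected result as µg of metal per gram of dry tissue.
2. Within each sowing, divide the overexpressor's value by the control's and take the natural logarithm.
3. For each metal, test the five log ratios against zero with a two-sided t test on four degrees of freedom. Apply a Holm correction if you are making claims about both metals.
4. Calculate the mean ± 2.78 standard errors, then exponentiate to obtain the fold difference and its 95% confidence interval.
5. Plot all five pairs, joining values from the same sowing.

If the test supports the increase, state that the overexpressor has a higher zinc concentration at day 10 on this medium. Give the product, lot and formulation in your methods.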